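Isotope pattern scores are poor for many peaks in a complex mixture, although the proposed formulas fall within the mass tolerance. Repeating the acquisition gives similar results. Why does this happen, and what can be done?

The likeliest cause is that the isotope peaks are too weak or too crowded to measure well. Both problems repeat between runs, so a poor score alone doesn't disprove a formula. To separate the causes, plot score against intensity, then compare about ten failures in profile mode with patterns simulated at your actual resolution.

- If mainly weak peaks fail, their isotopologues are near the noise, where thresholding shrinks or removes them. Acquire narrower mass windows or average more transients, and score only isotopologues predicted to exceed a signal-to-noise ratio of about 10.
- If M+1 or M+2 is too tall, broad or shifted, another ion overlaps it. Carbon-13 and CH differ by only 4.5 mDa, for example. Increase the resolution or add chromatography, and check that the scoring accounts for any resolved fine structure.
- If the strongest peaks fail, suspect detector saturation or space charge. Dilute fivefold on a TOF, or lower the ion target on a trapping instrument. Orbitraps can also under-report isotope peaks at their highest resolution, so compare one lower setting.
- If strong, clean peaks fail within one formula class, the assignments are probably wrong. Recalibrate internally, tighten the tolerance, and review the allowed elements and adducts. Expect about 1.1% at M+1 per carbon, and at M+2 about 4.5% per sulfur or 32% per chlorine.
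- If those still fail, the main peak may be mixed, since ions closer than one peak width can merge symmetrically. In natural organic matter, CHOS peaks especially may hide ions containing P, Cl or F. Fragment a few and look for recurring losses containing those elements before filtering by the assigned formula. Such matches can arise by chance, so confirm at higher resolution.

For the next run, measure a few known compounds both alone and spiked into the mixture at realistic intensities. Failure only in the mixture points to interference or ion loading, while failure in both points to acquisition or scoring settings. Check too that your export hasn't removed isotope peaks through deisotoping or an intensity cutoff.

Where the patterns remain unmeasurable, treat them as untested. Support those formulas with homologous series anchored on confident assignments and a smooth trend of mass error against m/z, and fragment the few on which your conclusions depend.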